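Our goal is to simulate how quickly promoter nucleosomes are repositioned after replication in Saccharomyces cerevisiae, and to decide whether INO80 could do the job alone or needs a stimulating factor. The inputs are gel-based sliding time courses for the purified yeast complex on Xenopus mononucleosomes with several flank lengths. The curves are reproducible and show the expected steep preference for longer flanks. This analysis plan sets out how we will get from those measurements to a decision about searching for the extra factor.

The simulation needs rates measured on yeast histones. Feeding it the existing values could understate INO80's speed by a factor of dozens and create an apparent need for an activator. The steep flank preference offers no reassurance, because frog histones preserve that ratio while depressing the absolute rates.

First, and most importantly, we will remake the flank series on unchanged DNA using yeast H2A, yeast H2B and yeast H3. Yeast H4 is difficult to obtain in bulk, so we will use the Xenopus protein, whose influence on this enzyme stays within about twofold.

Second, we will run old and new substrates in parallel, with 10 nM nucleosomes and a saturating 40 nM of complex, so that each curve reflects a single turnover.

Third, we will make the fastest reaction measurable. At 30°C, long-flank yeast nucleosomes can be almost finished by a 15-second sample, which gives only a lower bound. We will drop ATP from 1 mM to about 80 µM, or work at 10°C, and treat every substrate alike.

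Fourth, we will estimate each rate constant k from y = p + (y0 − p)exp(−kt), in which y is the fraction repositioned at time t, y0 the fraction at the start and p the final level.

Fifth, where the substrates disagree, we will test hybrids carrying only yeast H2A–H2B or only yeast H3. The product of their fold effects should approximate the full difference.

Sixth, we will run the simulation with the matched constants. We will not simply rescale the frog values, because a factor that holds at one temperature and ATP level may not hold at another.

These rates still come from an artificial positioning sequence under deliberately slowed conditions, so we will vary them widely when extrapolating to cells. A search for a stimulating factor will be considered only if a shortfall persists across that range.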